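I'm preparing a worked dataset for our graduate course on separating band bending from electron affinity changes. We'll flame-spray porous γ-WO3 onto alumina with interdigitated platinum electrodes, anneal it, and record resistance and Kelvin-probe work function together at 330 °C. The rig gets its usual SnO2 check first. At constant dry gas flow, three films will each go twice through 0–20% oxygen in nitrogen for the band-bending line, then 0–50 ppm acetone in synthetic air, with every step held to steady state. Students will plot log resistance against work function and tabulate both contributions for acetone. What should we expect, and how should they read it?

Resistance should rise with oxygen and fall with acetone, and the work function will probably follow. If surface barriers control conduction and nothing else changes, a decade of resistance corresponds to about 0.12 eV at 330 °C. Students would ordinarily read band bending from the oxygen line and assign acetone's departure from it to electron affinity.

That reading requires oxygen to change only the surface charge, leaving the surface dipole and bulk donor density fixed. This is a reasonable approximation for dry SnO2, but WO3 gives up lattice oxygen more readily. In nitrogen especially, it may form vacancies that alter the surface dipole and, in fine flame-made grains, the interior Fermi level. Your reference line could then already contain the contribution it is meant to exclude. Acetone probably removes lattice oxygen too, so its points might fall on that line and suggest constant affinity even when affinity changes under both gases. I consider this a substantial risk, though I cannot predict its size.

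The SnO2 check validates the rig without testing that assumption, and steady, repeatable cycles cannot exclude reversible vacancy formation. Constant dry flow does largely remove humidity and cooling artifacts, while any water formed by acetone oxidation belongs to the response itself. Three films should reveal an odd contact or coating.

Run the first film's oxygen series before writing the worked solution, comparing its slope with 0.12 eV per decade both with and without the nitrogen point. Curvature or a different slope would leave the calibration unproven, since fully depleted grains can also cause these, while agreement would support it without proving it. Have students tabulate acetone's shift as an oxygen-equivalent part and a residual, calling these estimates of band bending and electron affinity only if that comparison holds. Otherwise, the lesson is that these two measurements cannot uniquely separate them in WO3.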